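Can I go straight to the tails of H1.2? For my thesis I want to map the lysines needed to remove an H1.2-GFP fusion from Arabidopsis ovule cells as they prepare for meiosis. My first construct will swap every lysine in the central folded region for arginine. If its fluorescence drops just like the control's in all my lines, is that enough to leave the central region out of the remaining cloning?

No, keep that region in. With the related histone H1.1 in female spore mother cells, a big folded-domain swap disappears on schedule even though one of its changes alone causes persistence. That isn't established for H1.2, but plan as though it could happen. More lines of the same construct won't resolve it. Pick the central lysines with the best ubiquitination evidence, from any tissue, and mutate them individually or a few at a time. Score independent lines blind when the control has faded, and clone your top central single mutant alongside the tail constructs.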